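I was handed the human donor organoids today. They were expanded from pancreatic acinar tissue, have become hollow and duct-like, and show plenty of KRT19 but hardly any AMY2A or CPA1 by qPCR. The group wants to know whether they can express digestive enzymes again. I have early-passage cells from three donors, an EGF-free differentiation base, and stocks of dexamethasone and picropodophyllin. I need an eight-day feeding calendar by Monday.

My instinct is to keep the steroid throughout and finish with picropodophyllin. In mouse organoids, though, both are early triggers that later impede maturation. Human cells are untested, so I will treat early withdrawal as a hypothesis.

My main arm gets 10 µM dexamethasone plus 0.2 µM picropodophyllin on days 0 and 2, followed by full changes into plain base on days 4 and 6. I also need base-only and continuous arms, with RNA from days 0, 4 and 8.

Since our base and species differ, I will add each drug back separately during days 4–8 in extra wells. With ΔCt defined as target minus reference Ct, the benefit of withdrawal is 2^(ΔCt of add-back − ΔCt of the main arm). A value above one means that removing that drug helped.

I must judge this on AMY2A and CPA1. Falling KRT19 and MKI67 would be tempting to celebrate, but in mouse cells that also happens when continued dosing is suppressing the enzymes. I will calculate the benefit donor by donor and hope for partial recovery at best.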